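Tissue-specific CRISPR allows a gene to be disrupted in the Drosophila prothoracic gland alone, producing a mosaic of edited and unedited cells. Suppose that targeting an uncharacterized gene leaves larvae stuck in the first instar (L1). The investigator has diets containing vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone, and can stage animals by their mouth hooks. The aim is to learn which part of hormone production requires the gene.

The choice of endpoint matters most. A mosaic gland can retain some synthetic capacity, and surplus sterol may drive most larvae through one molt even when many enzymes are depleted. Counting L2 animals as rescued therefore tends to implicate cholesterol supply wrongly.

Rear edited and control larvae on each diet at 25°C. On day 5, record body size and the fractions in L1, L2 and L3. Using the L3 fractions, calculate for each precursor:

Relative rescue = (precursor − vehicle)/(ecdysone − vehicle).

Values near one indicate full rescue, provided ecdysone itself works well. No cutoff is validated, so judge differences against replicate variation. Keep the cholesterol cultures to see whether they finish developing.

Essentially normal development on cholesterol suggests defective uptake or trafficking. An abrupt rise between successive compounds brackets the last limiting step. Progressive improvement suggests weakness throughout the pathway. Because differences in dose, uptake or stability can also produce a gradient, check that interpretation by measuring biosynthetic enzyme transcripts in dissected ring glands.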